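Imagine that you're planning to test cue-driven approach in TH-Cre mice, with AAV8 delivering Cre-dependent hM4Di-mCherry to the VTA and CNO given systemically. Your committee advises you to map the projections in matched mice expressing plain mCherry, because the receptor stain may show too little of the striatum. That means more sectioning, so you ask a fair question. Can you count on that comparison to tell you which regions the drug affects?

You can count on it to reveal territory you might otherwise overlook, but it won't tell you whether release changes there. Plain mCherry can label striatum broadly where the fusion shows mostly the ventral part. That evidence is qualitative and comes from separate animals, which is why the matching deserves your effort. And remember that CNO inhibits firing at the cell body, so faintly stained branches could lose output too.

So take several mice per construct, with the same serotype, promoter, titer, injection and survival time. Run corresponding sections through one staining batch and image them alike. Then count labeled cells in the VTA and nigra, and set the dorsal striatal signal against those counts.

What do you do with the answer? With the same cells and the same axons, use the receptor map. With different cells, co-express a distinguishable filler with the receptor before deciding. With the same cells and wider mCherry, treat the additional territory as potentially inhibited, and call it spared only if release there, measured in intact mice with and without CNO, holds steady.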